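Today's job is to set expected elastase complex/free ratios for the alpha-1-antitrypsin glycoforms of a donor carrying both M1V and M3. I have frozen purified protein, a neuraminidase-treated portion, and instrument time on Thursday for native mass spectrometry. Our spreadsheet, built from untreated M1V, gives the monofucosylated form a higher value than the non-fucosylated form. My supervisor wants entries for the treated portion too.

Copying the spreadsheet is tempting because neuraminidase leaves fucose attached. But core fucose at Asn271 seems to help by repositioning the sialylated arms near the reactive center loop. That explanation is inferred, but the advantage does vanish on desialylation, so copied values would overpredict the fucosylated form's relative binding.

I will run treated and untreated aliquots with an identical substoichiometric elastase dose, three times independently. First I must confirm complete digestion, since a leftover sialic acid at 291 Da could pass for two fucoses at 292 Da.

I need to keep M3, only 14 Da lighter, apart from M1V. It lacks the fucose effect even when sialylated, so pooling would blur the comparison.

Within each variant, I will pair peaks 146 Da apart and calculate R = complex/free intensity, then F = R(monofucosylated)/R(non-fucosylated). I expect F above one only for untreated M1V. Wherever F and its uncertainty sit within our tolerance around one, the pair gets one shared entry. If treated M1V stays high, I will look for residual sialic acid and adducts.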